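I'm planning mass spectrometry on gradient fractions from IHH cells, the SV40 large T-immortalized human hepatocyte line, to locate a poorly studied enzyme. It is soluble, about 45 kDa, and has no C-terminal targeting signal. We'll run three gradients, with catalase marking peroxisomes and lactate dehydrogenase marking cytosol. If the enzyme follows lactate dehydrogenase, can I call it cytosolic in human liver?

You would be relying on one marker to show that an organelle holds everything it should. When a compartment has separate entry routes, a marker vouches only for its own. Another route can be shut, leaving its cargo outside an apparently sound organelle.

Catalase enters by the peroxisomal targeting signal 1 (PTS1) route. Your enzyme has no such C-terminal signal, but could use the alternative, PTS2. IHH cells lack its receptor, PEX7, so even a true peroxisomal resident of that class would follow lactate dehydrogenase, and you would assign it to the wrong compartment.

The same defect leaves these cells markedly short of plasmalogens and phytanic acid α-oxidation, while β-oxidation looks normal. The evidence rests on one stock, but assume it applies until yours tests otherwise.

Prepare the fractions from HepG2 instead. It suits PTS2 work, although any plasmalogen follow-up belongs in control skin fibroblasts, since HepG2 levels can be very low. Before running gradients, stain both lines for catalase and for peroxisomal thiolase, a PTS2 protein. Catalase in spots with diffuse thiolase indicates the selective defect. Then track thiolase through your fractions, and accept a cytosolic assignment only where thiolase peaks with catalase.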